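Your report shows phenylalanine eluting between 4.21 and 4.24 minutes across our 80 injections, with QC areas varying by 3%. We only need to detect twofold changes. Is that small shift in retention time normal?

Yes, that's normal. A spread of 0.03 minutes is just under two seconds, or about 0.7% of the retention time, which is good stability across 80 injections. Small changes in column temperature and mobile phase composition easily account for it.

Your 3% QC variation is also far smaller than a twofold change, so biological variation and replicate number will determine what you can detect. As long as the whole peak stays inside the integration window, there's nothing to correct or rerun, and you can go ahead with your comparisons.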